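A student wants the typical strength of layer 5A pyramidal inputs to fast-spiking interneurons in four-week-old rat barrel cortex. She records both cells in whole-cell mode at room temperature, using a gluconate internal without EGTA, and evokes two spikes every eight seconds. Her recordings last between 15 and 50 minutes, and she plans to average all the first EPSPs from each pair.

A whole-recording average would make longer-held pairs look stronger. Mean EPSP equals Npq: release sites times release probability times quantal size. Presynaptic dialysis apparently raises p here, even without chelator, so EPSPs nearly double over 20–30 minutes while failures, (1 − p)^N, and paired-pulse ratio fall. Report early and plateau means separately.

Because dialysis starts at each cell's own break-in, replacing the responsible cell should restart growth. After 45 minutes, replace only the pyramidal cell, and in separate pairs only the interneuron. Related synapses cannot settle the source, since the layer 2/3 equivalent stays stable.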